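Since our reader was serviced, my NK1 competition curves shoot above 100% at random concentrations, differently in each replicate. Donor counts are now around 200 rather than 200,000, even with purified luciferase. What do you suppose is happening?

The reader is probably collecting almost no donor light since the service, as even purified luciferase reads a thousandfold low. Dividing by donor counts near background makes the BRET ratio erratic, which explains the random overshoots.

- Compare the protocol with an old run, and restore the gain, integration time, read height and attenuation.
- Read purified luciferase without a filter. If counts recover, the donor filter is probably wrong or misplaced.
- Try the same sample with fresh substrate on another reader. If it is bright only there, have the engineer check your optics and detector. If both are dim, replace the substrate and enzyme stocks.

Repeat the affected plates once counts recover, because renormalising won't rescue them.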